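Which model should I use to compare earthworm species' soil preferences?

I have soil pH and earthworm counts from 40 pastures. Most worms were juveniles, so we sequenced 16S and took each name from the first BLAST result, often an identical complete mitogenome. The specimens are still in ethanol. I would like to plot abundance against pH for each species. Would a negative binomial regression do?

Probably, but verify the names first. An identical mitogenome can be mislabelled, giving one worm another's pH curve, and no identity cutoff catches that. List the locally plausible species and obtain several independently identified 16S references for each, sequencing adult vouchers where necessary. An unrepresented species cannot produce a warning hit. Align your exact fragment from references and juveniles, build a bootstrapped maximum-likelihood tree, and shelve references that sit apart from their namesakes. Reassign the worms, confirm with COI and whatever morphology is usable, and fit your model with doubtful identifications kept separate.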